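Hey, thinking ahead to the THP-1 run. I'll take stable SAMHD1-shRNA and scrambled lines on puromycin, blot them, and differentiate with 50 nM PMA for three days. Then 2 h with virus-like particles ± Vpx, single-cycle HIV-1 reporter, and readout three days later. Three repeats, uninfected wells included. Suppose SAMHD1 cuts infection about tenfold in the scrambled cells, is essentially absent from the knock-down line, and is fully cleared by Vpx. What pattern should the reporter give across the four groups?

SAMHD1 restricts infection in differentiated THP-1 cells mainly by holding dNTPs low enough to slow reverse transcription. The hairpin and Vpx remove the same barrier, so their effects should overlap rather than multiply.

Timing is one possible limit. Two hours may be too short for complete degradation and dNTP recovery, which take several hours or more. However, reverse transcription in these cells takes roughly half a day to a day or longer, and Vpx keeps acting after the virus enters. Most of that window should be unrestricted, with three days allowing reporter expression.

Off-target effects or selection could also shift susceptibility between lines. Such a shift would have to approach tenfold to erase the predicted difference, whereas a modest one is more likely, given that both lines carry a hairpin and undergo the same selection. Comparing the two Vpx-treated groups would expose it, and the Vpx ratio within each line is largely protected from it.

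Saturation matters only at high input. If 2% of restricted cells were infected, tenfold more infection would give about 18%, whereas a starting value of 20% would rise to only about 90%. A dose giving a few percent or less preserves the range.

Setting scrambled cells without Vpx to 1 after background subtraction, the expected pattern is about 10 for scrambled cells with Vpx, about 10 for knock-down cells without Vpx, and about 10 for knock-down cells with Vpx. Vpx should boost the scrambled line roughly tenfold and add little or nothing in the knock-down line.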